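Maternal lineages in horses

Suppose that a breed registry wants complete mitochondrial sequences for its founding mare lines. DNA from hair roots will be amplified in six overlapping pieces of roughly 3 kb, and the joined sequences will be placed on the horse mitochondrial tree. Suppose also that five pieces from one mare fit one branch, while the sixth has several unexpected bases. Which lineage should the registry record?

Repeating the sixth piece cannot settle this alone. In human mtDNA, the discordant piece is usually wrong, but it can be the only one that matches the stock DNA. It then repeats faithfully while the other five, and the haplogroup, are wrong. This is known from human work, but horses should not be presumed safe, so use the human procedure as a starting point and let fresh reads decide.

First, find two lineages that together explain the variants, and map every extra or missing variant to its piece.

Second, weight the conflicts. The human scheme gives 3 to most coding transversions and indels, 2 to ordinary coding transitions and spacer indels, 1 to most coding hotspots and ordinary control-region changes, 0.5 to control-region hotspots, and 0 to unstable control-region repeat lengths. Leave out private variants, total the conflicts against each lineage, and keep the smaller sum. Totals of 4 and 17, for example, give 4. In humans, 6 or more strongly indicates a mosaic of different templates, though sequencing artifacts can score as high. A misleading majority can score lower, so consider investigating from 3. That cutoff has no established false-alarm rate, and in horses the score is only a rough guide.

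Third, compare raw reads where the sixth piece overlaps its neighbors. Disagreement at lineage markers points to different templates.

Fourth, re-amplify and sequence the entire sixth piece from the mare's stock DNA, with a blank. Include the overlaps, which can expose a wrong neighbor.

Fifth, and most important, retest from stock a segment of the other five that distinguishes the two lineages. The overlaps may contain no markers, leaving the majority otherwise untested.

If the sixth piece changes and the majority holds, replace that piece. If fresh reads contradict the majority, resequence the mare's whole mitochondrial genome before recording her lineage.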